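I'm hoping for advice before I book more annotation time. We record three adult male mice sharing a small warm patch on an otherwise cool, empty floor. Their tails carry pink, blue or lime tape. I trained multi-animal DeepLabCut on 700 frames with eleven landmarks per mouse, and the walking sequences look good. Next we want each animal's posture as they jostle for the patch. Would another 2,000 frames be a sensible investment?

Hold off on that booking. Jostling is where multi-animal mode discards points and confuses individuals, and thousands more labels are unlikely to cure it. Your tape allows a cheaper route.

First, check that your existing labels consistently follow tape color. Convert them to 33 distinct body parts, such as `pink_neck` and `lime_neck`, in a project with `multianimal=False`. Give each mouse its own unconnected skeleton, then train. The network will return all 33 points without having to assemble animals.

Next, hand-label fresh jostling and walking clips and run both models. This check matters because the approach has had only limited testing. Fix a distance tolerance and count predictions inside it with the right owner and landmark. Keep the model with the higher ratio of correct points to hand-labeled points. Measured against predicted points alone, they may look tied.

If needed, add contact-rich batches of about 200 frames until accuracy settles. Inspect jumps, odd body lengths and confused landmarks, which may become more common, and cut any stretch when a mouse was lifted out.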